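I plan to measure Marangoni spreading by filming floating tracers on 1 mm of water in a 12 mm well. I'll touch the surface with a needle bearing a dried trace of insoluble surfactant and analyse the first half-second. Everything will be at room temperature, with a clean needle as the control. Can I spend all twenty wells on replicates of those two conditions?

Best answer: It's sensible to ask what else arrives with an agent, because its delivery can mimic its activity. In one ubiquitin-tagging assay, a carrier protein promotes the reaction even when it can't carry ubiquitin, so omitting it gives a misleading answer.

The counterpart in shallow wells is feeding molar acid and base to switch a surfactant. Those streams can create paired vortices without surfactant, possibly through buoyancy, even while the surfactant causes the clustering.

That requires incoming solution, and you add none. A dry trace supplies no appreciable volume, dense liquid or neutralisation heat, and your clean needle already reproduces the touch.

So yes, run ten of each in random order, with a freshly cleaned well every time. Treat each well as one replicate, and report the extra outward surge as Marangoni spreading.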